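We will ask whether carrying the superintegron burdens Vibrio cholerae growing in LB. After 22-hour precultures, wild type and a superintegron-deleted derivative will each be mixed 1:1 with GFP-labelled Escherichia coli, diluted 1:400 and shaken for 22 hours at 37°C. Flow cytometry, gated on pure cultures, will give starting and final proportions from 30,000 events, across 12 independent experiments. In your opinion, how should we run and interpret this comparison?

The labelled E. coli serves as a common reference, so the cost of GFP and the general effects of LB, dilution and shaking should cancel between the two competitions. V. cholerae can kill E. coli through type VI secretion, but this requires sustained contact, which shaken broth largely prevents. Dim E. coli could also be counted as Vibrio, but pure cultures grown for the same 22 hours will reveal that fraction, and a small shared error would not create a strain difference.

Deleting the whole superintegron could conceal costly and beneficial cassettes that offset each other. However, the question concerns the burden of carrying the whole element, so the net effect is exactly the quantity wanted.

The comparison can run as planned, with both competitions paired within each experiment. For each, calculate the change in the natural logarithm of the Vibrio to E. coli ratio, subtract the wild-type value from the deletion value, and divide by the roughly 8.6 doublings allowed by the dilution. A consistently positive difference indicates a burden, and a negative one indicates a benefit. A narrow confidence interval around zero means that there is no appreciable net burden under these conditions, without implying that every cassette is neutral.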